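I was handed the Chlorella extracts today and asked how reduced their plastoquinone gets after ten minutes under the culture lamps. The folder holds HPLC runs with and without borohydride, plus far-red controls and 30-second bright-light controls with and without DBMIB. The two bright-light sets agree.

That agreement doesn't give me a maximum. In Chlamydomonas, minutes of moderate light can reduce some two-thirds of total plastoquinone, against half after brief saturation, probably because stored plastoquinone exchanges in. I can't assume Chlorella does this, so I need to look.

I'll lead with F, untreated plastoquinol over borohydride-treated plastoquinol, for samples and controls alike. Then I'll compute 100 × (F − F_ox)/(F_red − F_ox) from the Chlorella controls and call it an index. Anything over 100% stays in, and I'll follow it up with a time course including total plastoquinone per cell.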